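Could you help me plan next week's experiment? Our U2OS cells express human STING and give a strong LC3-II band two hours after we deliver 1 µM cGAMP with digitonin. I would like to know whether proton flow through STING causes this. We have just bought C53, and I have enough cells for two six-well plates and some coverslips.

Most people would put C53 in with the cGAMP and treat surviving TBK1 phosphorylation as proof of specificity. However, co-addition can hold STING in signaling puncta short of the Golgi, which alone could eliminate lipidation. Instead, deliver cGAMP for 5–10 minutes and restore inhibitor-free medium. Add C53 at peak Golgi arrival, before LC3 puncta appear; expect roughly 30 minutes, but confirm by staining. Lyse at two hours. Reports of the block are mixed, so use your coverslips to compare both timings, checking that delayed treatment permits passage through the Golgi.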